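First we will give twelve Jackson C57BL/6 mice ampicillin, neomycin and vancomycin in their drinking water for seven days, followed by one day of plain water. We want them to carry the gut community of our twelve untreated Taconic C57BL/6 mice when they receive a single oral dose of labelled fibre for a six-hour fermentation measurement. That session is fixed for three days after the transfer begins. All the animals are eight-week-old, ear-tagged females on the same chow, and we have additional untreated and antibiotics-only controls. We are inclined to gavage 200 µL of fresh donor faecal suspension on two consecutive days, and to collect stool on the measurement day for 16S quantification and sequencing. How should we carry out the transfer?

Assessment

Fresh faecal suspension loses some anaerobes to air and stomach acid, but a promptly prepared 200 µL dose should still deliver many millions of live cells. Three days is also enough for bulk regrowth, since a thousandfold expansion takes ten doublings, or about thirty hours at three hours each. Neither dose nor time looks limiting, provided the bacteria can grow on arrival.

That depends on what remains in the gut. Vancomycin and neomycin are barely absorbed, and antibiotic treatment enlarges the caecum and slows transit. Typical dosing could leave around 1 mg per gram of contents. If that halves every six hours, we would have about 60 µg per gram at the first gavage and 4 at the second, while many gut anaerobes are inhibited by 1 or 2 of vancomycin. These figures are rough, but both doses could meet inhibitory concentrations, with no further inoculum arriving once the drug clears. We would risk measuring fermentation with important fibre degraders missing, and sequencing would tell us only afterwards.

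Since the date is fixed, we need inoculation to continue as the drugs fade. Mice eat one another's faeces, so living with donors would supply fresh organisms many times daily. We have one donor per recipient, adult females usually mix peacefully, and ear tags preserve identity. Could transfer in the other direction spoil the donors? Their dense communities should resist the recipients' depleted flora, and antibiotic eaten in pellets would be a small, falling fraction of a treatment dose.

We should therefore co-house recipients and donors in equal numbers for the full three days, separating them for the labelled dose. This seems more likely to succeed than two early gavages, though a perfect community match is unlikely so soon. We should start in clean cages, leaving drug-laden pellets behind, and save donor stool before mixing so that the measurement-day 16S results have an untouched reference.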